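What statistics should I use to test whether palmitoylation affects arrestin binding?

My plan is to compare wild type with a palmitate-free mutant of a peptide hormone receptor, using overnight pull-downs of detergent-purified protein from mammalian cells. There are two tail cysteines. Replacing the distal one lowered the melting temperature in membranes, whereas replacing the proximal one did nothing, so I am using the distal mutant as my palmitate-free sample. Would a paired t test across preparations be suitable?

Pairing matched preparations is reasonable, but your mutant may still have its palmitate. Destabilization in membranes does not identify an acylation site. The real site can be silent there and matter greatly after purification, while its neighbor shows the reverse pattern. The evidence for this is narrow, so examine both of your mutants directly.

First, digest purified wild type and each mutant with trypsin, chymotrypsin or both. Leave out reduction and alkylation, as reducing agents can strip the lipid. Use tandem mass spectrometry to place a 238.23 Da addition on a specific cysteine in wild type, then see which mutant retains it. You need that positive assignment because acylation is partial and easily lost.

Next, compare all three proteins in the pull-down detergent with matched ligand and cholesteryl hemisuccinate. Follow background-subtracted G protein activation as a fraction of its initial value, both near 40 °C and under your overnight conditions. If the true acylation mutant dies overnight, weak arrestin binding may simply reflect inactive receptor, so shorten or cool the incubation.

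Even then, a mutation cannot separate losing palmitate from changing the side chain.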